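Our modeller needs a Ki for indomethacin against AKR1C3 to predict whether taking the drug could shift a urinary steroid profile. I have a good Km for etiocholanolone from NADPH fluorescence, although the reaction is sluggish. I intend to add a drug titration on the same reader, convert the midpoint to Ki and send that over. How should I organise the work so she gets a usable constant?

Her prediction will inherit any error in your IC50, so get that from product measured by GC-MS. With this quenching drug and so little turnover, enzyme-free wells can lose fluorescence faster than inhibited ones. You may get activities below zero or far above 100%, even though the Km experiment behaved well. Matching NADPH standards to each dose won't rescue a negative rate, because it only applies a scale factor.

Start by establishing that you get only the expected diol and that it forms linearly throughout the incubation. Set up three replicates per dose across 0.1–100 µM, using roughly 1 µM enzyme and 12 µM NADPH at pH 7.4. Add matched vehicle controls and no-enzyme blanks containing indomethacin. Allow three minutes at 37 °C, introduce 7 µM substrate, and stop every sample after the same time, around 1000 seconds, with 200 µL cold acetonitrile.

Add the internal standard, methyltestosterone, and remove protein by centrifugation. Extract the supernatant plus 1 mL buffer with 5 mL tert-butyl methyl ether. Dry it, then treat with 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for half an hour.

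Resolve diol from substrate on a nonpolar column. Read area ratios from a 1/x-weighted curve of authentic diol, accepting signal-to-noise of 10 or more. Blanks should show none. Divide product by time, normalise to vehicle, and fit percent activity = 100/[1 + ([I]/IC50)^h], with h as the slope factor.

If inhibition is competitive with the steroid, Ki ≈ IC50/(1 + [S]/Km). Test that assumption at several substrate concentrations, and use a tight-binding treatment if enzyme binds an appreciable share of the drug. Km can differ between readouts, so preferably remeasure it by GC-MS and tell her which you used.

This advice rests on one enzyme, substrate and inhibitor. Before extending it to other steroids, compare both readouts in shared wells.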